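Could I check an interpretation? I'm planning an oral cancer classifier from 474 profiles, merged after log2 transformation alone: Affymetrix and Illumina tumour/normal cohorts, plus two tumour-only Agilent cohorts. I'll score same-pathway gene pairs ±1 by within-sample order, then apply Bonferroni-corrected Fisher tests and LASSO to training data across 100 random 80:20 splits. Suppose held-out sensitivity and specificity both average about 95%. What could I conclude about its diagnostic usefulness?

The signal begins as RNA in tumour or normal tissue, and the first loss occurs at sampling. Dysplasia, inflammation and benign ulcers, which a diagnostic test must distinguish from cancer, are not among the stated classes. Some of the signal may also reflect tissue composition, such as the proportions of epithelium and muscle.

The RNA then becomes probe intensity, which adds both sample-wide and gene-specific distortions. Within-sample ordering discards any distortion that preserves rank, so the lack of between-sample normalisation matters little. Probe efficiencies survive, however, and can reverse a pair between platforms. Any two-colour Agilent ratios would also rank something different from abundance. Because every Agilent sample is a tumour, Fisher tests and LASSO could reward pairs that merely identify Agilent, and random splits would carry that shortcut into the test sets.

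The final numbers limit how much this could explain. Even if Agilent supplied half the tumours and all were recognised by platform alone, 95% overall sensitivity would require about 90% sensitivity on the remaining tumours. Those share platforms with the normals, which are themselves called correctly 95% of the time. Unless Agilent overwhelmingly dominates the tumours, or tumours and normals were processed separately within the mixed cohorts, batch is an unlikely explanation. Large biological reversals of gene order are much more plausible, and these tend to transfer between studies.

The result would therefore support a real, strong distinction between oral cancer and normal tissue, likely to carry over to similar Affymetrix and Illumina cohorts with some loss of accuracy. The 95% figures remain internal estimates, and specificity on Agilent is unmeasured. Reporting performance by cohort and holding out whole studies would quantify transfer. Clinical diagnostic usefulness would still need testing of a fixed model on independent biopsies of suspicious lesions.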